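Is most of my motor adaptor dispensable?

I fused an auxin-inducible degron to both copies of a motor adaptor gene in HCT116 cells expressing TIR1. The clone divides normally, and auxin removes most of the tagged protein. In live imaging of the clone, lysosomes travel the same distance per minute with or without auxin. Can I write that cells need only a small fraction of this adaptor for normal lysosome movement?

Matching results can arise when both cultures are already defective. A degron can hinder its protein or cause degradation without auxin, even in cells that divide normally, and your comparison cancels that shared loss.

Image the unmodified parent alongside the clone, each with and without auxin. Using distance per minute, first calculate B = untreated clone/untreated parent, then W = treated clone/untreated clone. If auxin leaves the parent unaffected, B × W is the fraction of normal movement left. Give confidence intervals. If B is low, report an impaired clone with no detectable further loss, which cannot show that normal adaptor levels are unnecessary.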